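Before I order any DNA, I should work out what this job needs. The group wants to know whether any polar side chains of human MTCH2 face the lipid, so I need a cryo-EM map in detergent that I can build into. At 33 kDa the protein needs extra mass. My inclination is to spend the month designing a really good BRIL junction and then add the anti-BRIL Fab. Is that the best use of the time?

A good junction won't ensure a model. With MTCH2, a designed fusion gives clear BRIL density while the target stays too blurred to build, probably because the two move relative to each other. Borrowing the nanobody-binding loop of its relative UCP1 and enlarging the bound nanobody gives maps of roughly 3–4 Å, which is enough to build. I'll therefore spend the month replacing MTCH2 residues 203–222 with UCP1 residues 198–218, adding L199V, A200Y and T226A, and assembling that chimera with NabFab-adapted nanobody pMb65, NabFab and an anti-Fab nanobody.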